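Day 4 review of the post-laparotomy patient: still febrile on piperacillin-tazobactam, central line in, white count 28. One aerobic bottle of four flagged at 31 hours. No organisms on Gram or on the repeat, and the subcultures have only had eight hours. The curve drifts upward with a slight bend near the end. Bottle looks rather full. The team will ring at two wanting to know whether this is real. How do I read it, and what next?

This is most likely a false flag from the high white count and an overfilled bottle, since blood cells produce CO2 too. A gradual drift and two negative Grams fit that. However, eight hours is too early to trust clear plates, and the late bend leaves room for real growth.

The main alternative is Candida, especially C. albicans, given the laparotomy, line and broad-spectrum treatment. Staphylococci and other common bacteria are rarely missed on smears, while yeasts can escape repeated staining, possibly because sparse or clumped cells are absent from the sampled drop. So if this bottle grows, yeast is a leading candidate, although the mix varies between laboratories. An antibiotic-damaged Gram-negative rod is also possible.

Before two, do an acridine orange stain, or a Gram on a cytospin if you don't have it, and search at low power for yeast clumps as well. A Wayson stain helps with faint rods, but a negative one says little about yeast. Check the fill against an unused bottle, ideally by weight, as most adult bottles take 8 to 10 mL. Compare the curves too. Similar drift in the other aerobic bottle favours blood cell metabolism, while a steepening rise in this one alone favours growth.

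If nothing is seen, reload the bottle promptly, within the manufacturer's time limit, to complete five days. Make sure you have blood and chocolate agar in CO2 and an anaerobic plate, and add Sabouraud or chromogenic Candida agar. Read at 24, 48 and 72 hours, keeping fungal and anaerobic plates for five days. Restain and subculture if it flags again. If it keeps flagging with negative smears, incubate offline and do a terminal subculture.

I would tell the team, "One of four bottles signalled, but we have seen no organisms. It may well be a false alarm, but the cultures are too young to confirm that, and negative smears do not exclude Candida. We will update you tomorrow morning, or sooner if anything appears."

They shouldn't change treatment on this flag alone, but the fever and white count need explaining regardless. Suggest paired peripheral and line cultures, correctly filled, and consideration of CT for a collection or leak. Ask the clinical microbiologist today about beta-D-glucan and an empirical echinocandin, which shouldn't wait for cultures if the patient is deteriorating.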